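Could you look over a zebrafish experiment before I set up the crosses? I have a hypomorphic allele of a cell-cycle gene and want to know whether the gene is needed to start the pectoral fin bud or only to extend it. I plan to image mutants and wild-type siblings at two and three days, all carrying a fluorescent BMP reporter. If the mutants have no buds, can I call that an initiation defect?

Calling it that straight away could credit the allele with damage that requires both allele and reporter. This happens in the Drosophila eye disc. Partial Cdc16 knockdown leaves a morphogenetic furrow that advances poorly, but with a dpp-lacZ reporter present, no furrow forms. Controls carrying that reporter still make one. Healthy tissue can tolerate what weakened tissue cannot, so your wild-type siblings cannot clear your transgene.

The effect is known for one fly reporter line with one RNAi line and driver, and may not extend to fins. Check it in your cross:

1. Mate two carriers of the allele, only one of them hemizygous for the reporter.
2. Raise the clutch at one temperature and genotype it.
3. Define the defect in reporter-free mutants, using bud presence and length in brightfield.
4. Score reporter-carrying mutants identically, under conditions where the defect still has room to worsen.

A consistent difference means that the reporter, or something inherited with it, modifies the phenotype. If severity is unchanged, use your planned design. In either case, let the reporter-free mutants decide whether you write "initiation" or "outgrowth."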